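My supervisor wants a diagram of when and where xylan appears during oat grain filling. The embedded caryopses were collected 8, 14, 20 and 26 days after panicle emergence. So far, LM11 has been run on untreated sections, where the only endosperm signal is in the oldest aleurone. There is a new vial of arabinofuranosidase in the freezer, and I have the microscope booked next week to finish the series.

It's tempting to use that vial and draw whatever appears. I'd probably get a brighter aleurone and faint lobes, which would look like success, while three or four subaleurone layers stayed falsely empty. Revealing those takes NaOH, most likely because the enzyme leaves acetyl groups behind. Masking could also make the onset look many days late.

So every age needs serial sections, swollen in urea (2 M, 30 minutes), washed, and divided among buffer, enzyme and alkali. My starting guess for NaOH is 0.1 M at room temperature for half an hour to an hour. That needs piloting to find the least treatment that gives full labeling on intact tissue. Then come three five-minute PBS washes, a pH check, half an hour in 1% BSA, and LM11 for an hour at room temperature plus a night at 4 °C.

I'll hold the camera settings fixed, inspect each region separately, and confirm that xylanase and competing wheat arabinoxylan each erase the new signal. The diagram comes from the alkali series. If the youngest walls remain dark, I'll write "not detected."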